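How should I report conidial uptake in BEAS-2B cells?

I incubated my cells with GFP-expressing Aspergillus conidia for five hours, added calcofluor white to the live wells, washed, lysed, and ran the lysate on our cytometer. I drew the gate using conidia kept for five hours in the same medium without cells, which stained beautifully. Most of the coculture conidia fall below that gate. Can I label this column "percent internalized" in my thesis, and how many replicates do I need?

Don't use that label yet. You have measured dimness, and conidia can be dim while still outside the cells.

Epithelial cells suppress conidial metabolism within a few hours without engulfment. That probably leaves less wall carbohydrate to stain, although the mechanism is unsettled. Your control conidia escaped this suppression, so their brightness tells you little about external conidia in coculture. Such a gate can suggest that most conidia are inside when only a small minority are. Neither more replicates nor a correction from that control will help.

Repeat the experiment so that you can see where each conidium lies.

1. Label all conidia beforehand. Calcofluor is fine for simply finding them. Hold serum constant, since it also reduces staining.
2. Fix wells at every time point, including an early one when uptake should be negligible.
3. Stain the host membranes with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes.
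4. Take confocal z-stacks from below the cells to above them. A single plane can make a conidium on top look engulfed.
5. Inspect orthogonal views, and call a conidium internal only if it lies wholly within the cell boundary.
6. Score 100–200 cell-associated conidia per well, in triplicate wells, in three independent experiments.
7. Report 100 × internal / (internal + surface-bound). This is not a share of your inoculum, much of which washes away.

Include macrophages, which should reach roughly 70% or more within an hour.

This warning rests largely on one bronchial line and one isolate, so your system may differ. You can return to flow if it gives separate populations, agrees with parallel stacks at early and late times, and visibly external conidia in coculture stain brightly. Staining external conidia with an antibody would need those same checks.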